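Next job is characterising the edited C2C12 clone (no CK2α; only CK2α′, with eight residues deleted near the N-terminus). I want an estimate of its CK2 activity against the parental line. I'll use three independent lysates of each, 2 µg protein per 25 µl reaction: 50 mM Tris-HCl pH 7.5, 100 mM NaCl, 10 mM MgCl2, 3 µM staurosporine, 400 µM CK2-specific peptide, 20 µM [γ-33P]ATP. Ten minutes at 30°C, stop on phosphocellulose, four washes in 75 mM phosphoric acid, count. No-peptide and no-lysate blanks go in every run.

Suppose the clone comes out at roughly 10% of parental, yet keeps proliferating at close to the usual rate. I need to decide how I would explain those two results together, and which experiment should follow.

The likeliest explanation is that roughly a tenth of normal CK2 activity is enough for proliferation. Next, I should deplete the remaining CK2α′ by siRNA, with a resistant rescue construct, and measure growth and Akt phospho-Ser129 in both lines. If the explanation holds, the clone should be much more sensitive.

CK2 is constitutively active and probably present in excess, so essential sites can stay phosphorylated while others decline. Could the peptide understate activity towards proteins? Individual substrates will differ, but the peptide reports on the same active site, and losing CK2α already predicts a large fall. The deletion is unlikely to hide near-normal activity, so 10% stands as a working estimate.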